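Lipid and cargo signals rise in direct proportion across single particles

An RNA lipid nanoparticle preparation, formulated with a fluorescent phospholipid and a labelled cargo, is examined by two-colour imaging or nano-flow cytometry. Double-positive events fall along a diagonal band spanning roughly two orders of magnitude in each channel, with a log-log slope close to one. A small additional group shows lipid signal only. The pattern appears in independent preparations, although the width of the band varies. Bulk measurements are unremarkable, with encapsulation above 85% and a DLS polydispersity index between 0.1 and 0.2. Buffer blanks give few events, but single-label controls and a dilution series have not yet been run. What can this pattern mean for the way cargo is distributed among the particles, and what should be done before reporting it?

The likeliest meaning is that particles vary in size but carry a roughly constant amount of cargo per unit lipid. If both labels scale with volume, a hundredfold signal range needs only a four- to fivefold diameter range. Rhod-DOPE premixed into MC3 particles tends to scale this way, probably because it is anionic and gets drawn inside with the RNA by the cationic lipid during acidic mixing. Other dyes, formulations or labels added afterwards may differ. If the phospholipid stays at the surface, constant loading would give a slope of 1.5 for cargo against lipid, and a slope of one would mean that cargo tracks area. Independent sizing, by calibrated scatter or size fractionation, separates these readings, and a batch with labelled PEG-lipid provides a surface reference.

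Two artefacts can also produce a diagonal. Spectral bleed-through is tested with lipid-only and cargo-only labelled particles at identical settings, and corrected by compensation. Coincident particles are revealed by a dilution series, in which counts should fall proportionally while intensities stay constant. A freshly prepared mixture of the two single-label samples should give few double positives, which also checks for aggregation and dye exchange.

The lipid-only group may be empty, or may hold unlabelled or undetected RNA. Establish single-cargo brightness and the labelled fraction before calling it empty. High encapsulation does not settle this, because it counts RNA rather than particles.

If the controls pass, report the slope from a fit allowing for error in both channels, the spread of cargo-to-lipid ratios, and the lipid-only fraction with its detection limit. Compare band widths between preparations only after accounting for measurement noise.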